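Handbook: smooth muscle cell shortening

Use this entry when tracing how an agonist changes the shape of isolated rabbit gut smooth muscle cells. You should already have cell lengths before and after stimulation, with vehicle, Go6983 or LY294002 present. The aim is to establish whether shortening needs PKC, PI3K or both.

Most people first add replicates, viability stains and phosphoblots. All can pass while both drugs act through L-type calcium channels, a reported shared off-target.

1. Add a chemically unrelated inhibitor per kinase and confirm suppression, because continued shortening then suggests an off-target.
2. Titrate nifedipine and diltiazem separately to test the channel. High doses are unselective, so confirm by knockdown.
3. Apply activators such as PMA alone to test sufficiency.
4. Assign a kinase only when independent perturbations agree, because one compound shows only drug sensitivity.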